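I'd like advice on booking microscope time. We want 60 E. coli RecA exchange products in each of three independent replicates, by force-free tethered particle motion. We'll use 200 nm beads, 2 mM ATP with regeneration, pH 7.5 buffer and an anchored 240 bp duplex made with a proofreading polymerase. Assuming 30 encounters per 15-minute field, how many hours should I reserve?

Most people would ask about ATP running down during long sessions, but your regeneration system covers that.

I would look instead at how your target ends, since it is short, fixed in place and, coming from a proofreading polymerase, blunt. A strand arriving at such a molecule usually leaves again, probably because there are no free bases from which invasion can proceed. Plenty of encounters can then produce next to nothing.

That is what to expect from your duplex at pH 7.5. All three replicates would be nearly empty, and their agreement might persuade you that the protein was at fault. No sensible booking would make up the shortfall.

Build a tailed target before you reserve anything. Use an anchored strand fully complementary to the invader, anneal a shorter strand that leaves 35–40 nucleotides unpaired at each end, and gel-purify the result. About 10–20% of encounters should then survive washing, against roughly 1% without RecA.

For planning, take 15%, and assume that 65% of those tethers will match a full-duplex standard. That gives about 2.9 products per field, or 21 fields per replicate. Reserve about 16 hours of recording for the tailed target, plus setup and controls, and adjust once you have pilot values.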